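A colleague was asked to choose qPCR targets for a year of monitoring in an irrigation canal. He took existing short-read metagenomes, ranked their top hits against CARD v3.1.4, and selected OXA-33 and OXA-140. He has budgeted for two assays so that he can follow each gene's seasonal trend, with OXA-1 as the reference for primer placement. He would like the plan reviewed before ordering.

Rankings like his arise when reads from one gene scatter across redundant database entries. That CARD release stores two truncated copies of OXA-4 under the names he selected, so his assays would probably track the same gene.

Before ordering, he should align both entries with the full family and merge them into the complete allele containing them. That points to OXA-4, whereas OXA-1 was only an assumption. He should then assemble the canal reads, confirm that a complete gene distinguishes the allele, and design one assay from that sequence unless the reads support additional variants.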